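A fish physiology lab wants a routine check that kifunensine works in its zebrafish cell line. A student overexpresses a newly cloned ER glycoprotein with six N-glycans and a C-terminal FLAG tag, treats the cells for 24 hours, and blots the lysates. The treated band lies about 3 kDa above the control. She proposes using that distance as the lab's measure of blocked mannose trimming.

A band's position reflects both the polypeptide and its glycans, so a difference that outlasts complete N-glycan removal must have another source.

**1. Does the size of this shift establish blocked trimming?**

It does not. Six glycans keeping one to four extra mannoses each, at 162 Da per residue, gain about 1–4 kDa. Keeping a signal sequence of 20–40 residues adds about 2–4 kDa. EDEM1, whose signal sequence is removed slowly, can run high after extended kifunensine exposure even when stripped of N-glycans. Delayed cleavage could explain this but has not been proved. Whether other proteins, endogenous expression or short treatments behave similarly is uncertain.

**2. How should she find the part due to glycans?**

She should check whether her protein's signal cleavage is slow or incomplete, remembering that her tag detects either form. The decisive experiment is one gel carrying denatured control and treated lysates, each with and without PNGase F. She should load the digested pair side by side and verify that digestion is complete. She can then use apparent masses in this formula:

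Glycan contribution ≈ undigested gap − digested gap.

A gap that closes supports her proposed readout. One that persists means the raw distance includes something else, although mannose may still contribute. Without this gel, she can record only slower migration from either glycan or polypeptide processing.

**3. How should she investigate a persistent gap?**

She should incubate microsomes from both conditions on ice for 30 minutes in 0.1 M sodium carbonate, pH 11.5, and ultracentrifuge them through a sucrose cushion. Released calreticulin and pelleted calnexin show that the separation worked. A retained signal anchor should increase her protein's share in the treated pellet. Because aggregates also sediment, she needs a separate solubility test in 1% Triton X-100. Signal retention remains a hypothesis until shown directly, for example by N-terminal mass spectrometry.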